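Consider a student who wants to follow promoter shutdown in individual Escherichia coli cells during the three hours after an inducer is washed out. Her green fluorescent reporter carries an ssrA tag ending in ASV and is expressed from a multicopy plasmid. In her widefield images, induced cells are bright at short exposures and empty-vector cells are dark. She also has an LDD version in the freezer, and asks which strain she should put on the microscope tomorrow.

When would we abandon ASV? We would do so if it erased the starting signal, as it nearly does with single-copy mNeonGreen in Streptococcus pyogenes. There, LDD stays visible and still fades over hours, making it the better reporter. But our student has E. coli cells that are already bright with ASV. She has signal to spare, and LDD would only slow her readout. She should keep ASV, measure its half-life after blocking translation, and image the washout as planned, allowing for dilution if the cells keep growing.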